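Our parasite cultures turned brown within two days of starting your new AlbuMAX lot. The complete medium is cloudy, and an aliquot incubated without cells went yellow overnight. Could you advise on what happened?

This is almost certainly microbial contamination of the complete medium, most likely bacterial. Microbial growth explains the cloudiness and acidification without cells, and the browning reflects oxidized hemoglobin. It does not yet identify the source, which could be the prepared AlbuMAX stock, another additive or the base medium, a failed filtration, or the lot itself.

1. Discard the affected cultures and medium, quarantine the lot, and clean the incubator, cabinet and water bath.
2. Incubate fresh antibiotic-free RPMI at 37°C alone, with your AlbuMAX stock, and with each other additive separately. Include your old base medium and a freshly filtered preparation from unopened AlbuMAX of the same lot.
3. Check daily for three days. Growth only with your existing stock points to its preparation or storage, while growth with another component identifies that source. Growth with the fresh preparation calls for checking both the filtration and the lot.
4. Meanwhile, restart from frozen parasites with fresh red cells and a previous lot or 10% human serum, since antibiotic rescue is unreliable.

The powder should not be assumed sterile, so filter stocks and complete medium at 0.2 µm, and incubate an aliquot overnight before use.

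Please send us the lot number, preparation details and test results so that we can investigate and discuss replacement.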